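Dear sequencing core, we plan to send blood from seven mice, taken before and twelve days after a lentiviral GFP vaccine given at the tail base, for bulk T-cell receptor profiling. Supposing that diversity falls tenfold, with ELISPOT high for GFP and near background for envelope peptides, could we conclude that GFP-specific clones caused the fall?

Dear colleague, your design introduces the thing of interest and its delivery system together, so anything the delivery does will look specific. Bacterial geneticists meet this when a sugar used to switch on a replacement gene corrects the mutant by itself.

Your vector preparation is that sugar. It probably provokes expansions that envelope peptides miss, which would exaggerate GFP's role.

In fact, empty vector can give much the same tenfold fall, even when the vaccine's ELISPOT looks as you describe. Please also send both bleeds from empty-vector mice, matched for production, dose, route and timing. We'll equalise depth and assign GFP only the excess change. We'll also compare clones above 1% and V/J usage, which may tell the groups apart better.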